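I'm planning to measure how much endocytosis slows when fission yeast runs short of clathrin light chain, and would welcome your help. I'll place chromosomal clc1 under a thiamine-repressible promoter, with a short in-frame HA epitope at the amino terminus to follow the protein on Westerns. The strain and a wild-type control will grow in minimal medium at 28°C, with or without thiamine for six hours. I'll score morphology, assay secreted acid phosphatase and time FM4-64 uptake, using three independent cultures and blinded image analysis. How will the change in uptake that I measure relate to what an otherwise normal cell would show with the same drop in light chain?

I picture the cell first without thiamine, building coats with tagged light chain. Could the tag already be crippling it? HA is short, and the flexible amino terminus lies away from the central region that binds heavy chain, so serious damage seems unlikely. This is also the cell's only light chain, so a disabling tag would show as abnormal shape, secretion or uptake in the unrepressed culture, which I'm already comparing with wild type.

Then thiamine arrives. Transcription falls, and existing protein is degraded or diluted over roughly two divisions. Would the cell recover during washing and dye loading? It retains thiamine, and rebuilding the protein takes hours, so it stays depleted through an assay lasting minutes. Its wall may be weakening, though, so I'd handle it gently and score intact cells, since broken ones flood with dye. Wild type with thiamine covers any effect of the vitamin itself.

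I therefore expect the measured change to be a fair estimate of what an otherwise normal cell would show with the same depletion, provided the unrepressed strain behaves like wild type. I'd report it against the protein remaining at six hours, remembering that the HA blot gives depletion relative to the unrepressed strain, whose level may differ from native.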